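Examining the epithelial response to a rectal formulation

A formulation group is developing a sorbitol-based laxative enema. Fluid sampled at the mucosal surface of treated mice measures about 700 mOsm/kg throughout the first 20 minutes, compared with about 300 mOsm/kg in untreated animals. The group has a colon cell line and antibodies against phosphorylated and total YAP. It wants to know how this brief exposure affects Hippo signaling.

Most people would begin with a standard stress dose such as 0.4 M sorbitol, and here that is correct. Added sorbitol in mM should approximate the tissue's rise in mOsm/kg, and 700 minus 300 gives 400.

Standard doses mislead when the real disturbance is mild. Mouse colon regenerating after DSS colitis gains only the equivalent of 0.1 M sorbitol. Twenty minutes at that dose lowers YAP phosphorylation through OXSR1, apparently without NLK, and target expression increases. Doses of 0.2 M upward raise phosphorylation instead. The enema exposure lies well within this upper range, so the customary treatment represents it.

Replace the culture medium with medium containing 0.4 M sorbitol, and give controls fresh plain medium. Lyse after 20 minutes and measure phospho-S127 and phospho-S381 relative to total YAP. Expect increased phosphorylation from LATS activation, although NLK may still drive YAP briefly into the nucleus. Reports on osmotic YAP responses vary among laboratories, so confirm the direction in replicate cultures of the chosen line.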